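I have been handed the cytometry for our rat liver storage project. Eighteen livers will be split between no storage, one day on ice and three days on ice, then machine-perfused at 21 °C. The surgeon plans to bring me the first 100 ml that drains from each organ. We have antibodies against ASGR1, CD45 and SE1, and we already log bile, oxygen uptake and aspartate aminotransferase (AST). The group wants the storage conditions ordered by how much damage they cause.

The main thing I need is a different sample. Badly injured livers give up their intact hepatocytes late, so in that first bottle the three-day group could show a hepatocyte share several times lower than the one-day group. I would rank them backwards.

I will ask the surgeon to divert those 100 ml, recirculate about 400 ml for three hours, and collect the mixed reservoir before any fresh flush. Duration and pressure limits must match across livers.

Within an hour, I will spin the cells down at 200 g, stain them and gate whole nucleated cells. Those positive for ASGR1 and negative for CD45 and SE1 are presumed hepatocytes, and my score is 100 × hepatocytes / all nucleated cells. Absolute counts go alongside it, because total shedding drops with injury.

The evidence for this score is thin, so I will check that it climbs with AST and falls as bile output and oxygen uptake rise. It can order our groups, but it cannot tell me whether a particular liver is viable.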